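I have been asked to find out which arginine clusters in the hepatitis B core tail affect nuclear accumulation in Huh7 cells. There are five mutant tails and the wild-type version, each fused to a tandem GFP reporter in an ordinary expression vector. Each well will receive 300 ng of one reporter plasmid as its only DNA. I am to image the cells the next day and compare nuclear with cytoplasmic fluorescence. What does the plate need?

Core tail mutants in Huh7 make me think of polymerase dosing. In a replicon, the tail overlaps the polymerase gene, so people supply polymerase separately, and too much of that plasmid is reported to weaken core's nuclear accumulation. For that job I would begin under a fifth of the mutant plasmid's mass and run wells without added polymerase.

Here, though, the reporter is the only DNA going in. There is no replicon to rescue and no polymerase being made, so I have no helper dose to limit or leave out. A standard reporter comparison is right.

I need tandem GFP alone to show where the carrier goes, and the wild-type fusion as my measured baseline. All wells get the same DNA mass, imaging time and exposure. I will outline nuclei with a DNA stain, subtract background, and calculate the nuclear-to-cytoplasmic ratio on coded images, comparing cells of similar total brightness. A GFP blot will tell me whether the fusions are intact and comparably expressed.

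I will plate the seven constructs at 300 ng each, as planned.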